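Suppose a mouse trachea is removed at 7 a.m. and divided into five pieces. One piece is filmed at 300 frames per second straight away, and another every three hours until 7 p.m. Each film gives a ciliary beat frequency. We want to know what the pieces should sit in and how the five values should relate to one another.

Each reading reflects both tissue and bath, so write f(t) = f(0) × d(t), where d is the bath's drift factor. Warm saline alone drives d to zero within hours. Potassium postpones the decline, and glucose prevents it. Hence use 150 mM NaCl, 4.15 mM KCl and 10 mM glucose at 37.5 °C, with no need for calcium, magnesium or buffer.

Now d climbs to roughly 4/3. Dividing a treated reading by f(0) would leave that factor in, whereas dividing by a simultaneous untreated reading from the same mouse cancels it. Evidence is sparse, so measure d yourself.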